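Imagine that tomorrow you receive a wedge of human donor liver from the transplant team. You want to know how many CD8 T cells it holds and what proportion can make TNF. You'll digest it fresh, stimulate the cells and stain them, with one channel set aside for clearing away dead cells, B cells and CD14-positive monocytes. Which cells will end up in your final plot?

That plot is made of whatever survives your gates, and a dump rejects every positive event, whatever its lineage. In human liver, some real, single CD8 T cells carry CD14, and they're strong cytokine producers. So you undercount, by a different amount in each donor, and you lose some of your best responders. Labs disagree on how common these cells are, so check yours: set a boundary with a fluorescence-minus-one control and compare results with and without them. Give CD14 its own channel, gate singlets tightly, and count those cells.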